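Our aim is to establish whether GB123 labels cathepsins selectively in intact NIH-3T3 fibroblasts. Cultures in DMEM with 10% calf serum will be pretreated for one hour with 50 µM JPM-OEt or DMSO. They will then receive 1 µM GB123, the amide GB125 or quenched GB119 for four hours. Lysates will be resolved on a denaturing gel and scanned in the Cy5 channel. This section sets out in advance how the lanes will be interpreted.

An empty GB125 lane will not be required for a valid run. We predict strong fluorescence near 66 kDa from GB123 and GB125 alike, regardless of inhibitor, and little from GB119. The non-quenched compounds can associate with serum albumin without a warhead reaction, and the signal withstands SDS-PAGE, so treating every surviving band as an enzyme target would mislead. We will assign cathepsin activity only to bands that JPM-OEt reduces and GB125 leaves unlabeled. Because the supporting evidence is narrow, we will verify the upper band's behavior on our own uncropped scans.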